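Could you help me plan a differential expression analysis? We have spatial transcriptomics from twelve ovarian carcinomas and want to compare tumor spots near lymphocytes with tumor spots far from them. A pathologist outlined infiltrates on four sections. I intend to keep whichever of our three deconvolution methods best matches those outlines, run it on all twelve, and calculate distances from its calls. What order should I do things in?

The usual way to choose the method is to score everything outside the outlines as negative, but pathologists can leave entire infiltrates undrawn. You could then select the method that misses them, place neighboring tumor in your "far" group, and dilute the expression differences you want. I would proceed as follows.

1. On each annotated section, take unmarked spots above a method's upper quartile plus 1.5 interquartile ranges, combining all three methods' lists.
2. Mix in equally many random spots and a set of outlined ones.
3. Decide which grade will count as positive. Then have a second pathologist score shuffled, spot-sized crops from 1 to 3 for infiltration, unaware of their group or estimates.
4. Compare candidates with random spots by a one-sided rank-sum test. Higher grades, similar to those of outlined spots, point to undrawn infiltrates.
5. Rank the methods using original labels, corrections to reviewed spots only, and exclusion of disputed spots.

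Calculate distances after that. If the winner changes, the choice is unresolved, so run the expression analysis with each contender and report which findings persist.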